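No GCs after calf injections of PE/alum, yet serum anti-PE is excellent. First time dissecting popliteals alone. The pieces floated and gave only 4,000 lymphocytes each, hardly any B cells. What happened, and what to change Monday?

You almost certainly collected fat and missed the nodes. Fat floats, whereas a clean node sinks, and a reactive popliteal should yield a million or more cells with plenty of B cells. The titers show that your immunization worked.

For Monday:

1. Practice on a spare mouse, ideally with someone experienced watching. If your protocol allows, inject 10 to 20 µl of 1% Evans blue into the footpad under anesthesia about 10 minutes before euthanasia to mark the node.
2. Pin the mouse prone with the leg extended, open the skin behind the knee and part the muscles. Look inside the fat for a firm, grayish bead 1 to 2 mm across. Avoid tearing the nearby vein, since blood hides it.
3. Roll off the fat on damp tissue and check that the node sinks in medium. If unsure, mash the entire fat pad through a 70 µm strainer.
4. Collect the iliac and inguinal nodes on that side separately, since calf injections can reach them too.
5. Count cells before discarding the carcass, so you can look again.

Stain a Peyer's patch alongside as a GC control. If that is negative too, check the panel. If it works but well-populated nodes lack GCs, check timing, aiming for days 10 to 14. Keep PE and its tandems off your antibodies, because PE-specific B cells will bind them.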